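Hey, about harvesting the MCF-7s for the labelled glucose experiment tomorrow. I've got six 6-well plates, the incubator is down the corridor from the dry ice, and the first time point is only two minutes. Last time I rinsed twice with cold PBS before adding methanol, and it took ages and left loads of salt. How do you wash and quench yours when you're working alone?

I'd use one quick rinse and quench on the plate, with dry ice brought to the incubator in a ventilated box.

1. Prechill 80% methanol on the dry ice.
2. Label one plate at a time, with one time point per plate, staggering starts by five minutes.
3. Just before time, aspirate, rinse with 2 mL of room temperature 150 mM ammonium acetate for under five seconds, and aspirate completely with the plate tilted.
4. Immediately add 1 mL of methanol mix per well and set the plate on dry ice.
5. Hold at -80°C for 15 minutes, scrape, spin cold and keep the supernatant.

For two minutes, stagger wells by 20 seconds or skip rinsing throughout, accepting medium carryover into glucose and lactate. Rehearse once with a spare plate.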